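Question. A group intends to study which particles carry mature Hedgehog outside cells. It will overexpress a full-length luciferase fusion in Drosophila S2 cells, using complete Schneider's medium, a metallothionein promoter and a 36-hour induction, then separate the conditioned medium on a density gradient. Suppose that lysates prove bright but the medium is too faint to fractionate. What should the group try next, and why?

Model answer. The plan increases production without checking that every input keeps pace. Whichever input is exhausted first then governs the yield, and the failure gets attributed to the host or the protein. Something similar is suspected in the yeast Pichia, where diluting the culture salts cuts the nitrogen reserve and the secreted product can be degraded. Extra ammonium prevents the loss, although starvation is not proven to be the cause.

For Hedgehog, the vulnerable input is cholesterol. It is a reactant in the cleavage that matures the protein, and S2 cells have no way to synthesise it. Unreacted precursor is still luminescent but stays mostly in the endoplasmic reticulum. The group could wrongly decide that mature Hedgehog is too firmly anchored to collect, and abandon a workable preparation.

They should supplement, because the cholesterol in complete medium can be insufficient for an overexpressed fusion. Providing more promotes cleavage and secretion together, with no matching rise in secretion of truncated HhN. They should test a water-dispersible concentrate at 0, 0.5×, 1× and 2×, present for five days before induction and during it, with a carrier-only control since the carrier might itself affect release. For the gradient preparation, they should use the lowest dose at which blotted lysates show maximal processing and the cells remain healthy.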